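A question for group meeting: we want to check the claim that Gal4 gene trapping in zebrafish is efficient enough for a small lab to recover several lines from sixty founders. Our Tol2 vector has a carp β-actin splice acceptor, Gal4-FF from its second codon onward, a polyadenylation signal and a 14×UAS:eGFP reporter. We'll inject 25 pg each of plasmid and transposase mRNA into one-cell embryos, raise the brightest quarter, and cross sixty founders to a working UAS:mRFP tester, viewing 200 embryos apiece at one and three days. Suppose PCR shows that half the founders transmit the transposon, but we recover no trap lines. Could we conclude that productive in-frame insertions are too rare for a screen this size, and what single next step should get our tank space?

You would have about thirty transmitting founders, so failed transgenesis would not explain the blank. Only about one intronic insertion in six has the right orientation and frame, but founders often transmit several insertions, and PCR positivity doesn't tell you how many you screened. Rarity is possible, then, but to infer it you need to know that a productive insertion would light up.

Germline mosaicism could hide some, although 200 embryos should reveal all but very small clones. Two viewing days will miss late genes, but hardly every trap. The repetitive 14×UAS can be silenced, but your working tester supplies an independent reporter. Choosing bright embryos may select for plasmid dose more than trapping, yet it evidently leaves you plenty of carriers.

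The activator is what I can't clear. Gal4-FF is a deliberately mild alternative to Gal4-VP16, and it ordinarily works as a free protein translated from its own start codon. Yours has no start codon, so it must work fused behind a piece of host protein, at that gene's expression level. The partner may destabilise it or keep it out of the nucleus, and a mild activator has less margin for such losses. Both reporters would then stay dark together. A tester that responds to ordinary Gal4 drivers doesn't exclude this, and neither does brightness after injection, when many plasmid copies are present.

So I'm confident you couldn't conclude that in-frame insertions are too rare, although weak fusion activity remains only my leading suspicion. More founders with this vector would risk another uninterpretable blank. Give the tanks to a comparable screen with Gal4-VP16, also lacking its start codon, swapped into the otherwise identical vector, watching injected embryos for toxicity before raising them. Recovering several lines would show that a screen this size can work and would implicate the activator.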